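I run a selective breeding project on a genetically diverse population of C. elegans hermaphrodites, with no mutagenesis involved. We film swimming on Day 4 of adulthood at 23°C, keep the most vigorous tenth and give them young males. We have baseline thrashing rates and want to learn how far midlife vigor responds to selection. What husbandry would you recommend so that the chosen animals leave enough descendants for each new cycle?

I would give every cohort a short FUdR treatment well before mating. Males replace the exhausted self-sperm, but relying on them alone can cost you progeny. Although FUdR blocks hatching, a day of it in early adulthood can raise the later output of mated hermaphrodites.

Start bleached eggs on seeded, drug-free NGM. Apply 25 µM FUdR from 48 to 72 hours after egg preparation, then wash the worms back onto seeded plates without it. Score swimming at 144 hours, avoid azide during collection, and add Day 1 males from your breeding population. Treat unselected control lines identically.

This rests on little evidence, and your genetic backgrounds may respond differently. Try treated and untreated worms first, each with and without males, recording viable brood per hermaphrodite and the proportion that breed. Use those figures to set the number of parents, and check whether swimming itself shifts. Do not assume that the gain extends to longer exposure or to mating after Day 4.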